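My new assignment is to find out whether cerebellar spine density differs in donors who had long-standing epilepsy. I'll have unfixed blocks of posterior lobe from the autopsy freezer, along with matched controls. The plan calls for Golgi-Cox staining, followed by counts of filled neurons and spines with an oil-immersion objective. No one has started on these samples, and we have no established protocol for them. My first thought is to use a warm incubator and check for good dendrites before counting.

On reflection, that check could fool me. Human cerebellum that has been frozen unfixed produces a few long dendrites when stained warm, while much else stays blank. At 37 °C I would have almost no spines to count in either group. Leaving the jars on the bench for a month would get me only about a quarter of the neurons available near 0 °C. Keeping them properly cold is therefore my main job.

It may be that warm tissue digests itself, although the solution is a fixative and the effect could lie in how the deposits grow. The benefit is established for exactly my material, so I don't need that answer to proceed.

Here is what I'll do.

1. I'll thaw the blocks and trim them into slabs 3 mm thick.
2. I'll immerse them in 1% potassium chromate, 1% potassium dichromate and 1% mercuric chloride. It's toxic, so I need gloves, the hood and a hazardous waste bottle.
3. I'll stand the jars in ice water inside a covered, dark cooler, and arrange for the ice to be topped up at weekends. The refrigerator alone would be easier, but 4 °C would cost me about a fifth of the cells.
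4. I'll put solution changes in the calendar for days 1, 8, 15, 22 and 28.
5. I'll lift the slabs out on day 30. Neuron numbers would already be similar on day 15, but I'd be missing spines and branches.

What do I lose? There is the month of waiting, and the farthest visible dendrites will be about 30% shorter than in the incubator, or 15% shorter than on the bench. That would matter if I were tracing the full reach of a few cells, but I'm not. I also have no earlier warm-stained samples that these must match. Both the epilepsy cases and the controls are going into ice water for 30 days.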